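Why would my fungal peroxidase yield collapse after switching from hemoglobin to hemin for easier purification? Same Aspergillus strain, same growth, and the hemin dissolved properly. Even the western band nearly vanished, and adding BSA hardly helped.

My best bet is that you lost hemoglobin's effect as a protein, possibly protection from proteases. BSA can be a poor substitute, so its failure doesn't show that heme is limiting. For manganese peroxidase in A. niger, heme-free soy protein or skim milk can replace hemoglobin, but this may not hold for your strain and enzyme, so test it.

The other candidate is poor heme delivery. Hemin that dissolves in alkali can still aggregate in acidic broth, whereas hemoglobin keeps heme dispersed. Peroxidase lacking heme is readily degraded, so the band disappears too.

Compare hemoglobin, hemin and both together, plus 5 g/L autoclaved soy protein or 7.5 g/L skim milk powder with and without hemin, recording pH and looking for dark deposits. Match the heme dose, since 5 g/L hemoglobin equals about 200 mg/L hemin. If soy or milk alone restores the yield, added heme is unnecessary. Otherwise, try holding the pH near 6 and adding fresh hemin in daily portions. If hemin suppresses production even with hemoglobin present, lower its dose. If finished enzyme disappears in cell-free hemin broth, suspect proteases and harvest earlier.

Soy and milk also complicate purification, so you may prefer to return to hemoglobin. Anion exchange near pH 6 usually separates it well from acidic fungal peroxidases.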